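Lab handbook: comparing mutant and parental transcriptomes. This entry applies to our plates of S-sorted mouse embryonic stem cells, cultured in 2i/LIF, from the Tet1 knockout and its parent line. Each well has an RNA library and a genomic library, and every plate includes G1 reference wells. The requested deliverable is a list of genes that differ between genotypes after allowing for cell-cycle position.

These are replicating mouse stem cells, far removed from the human tumors that supplied Seurat's markers. Over half may be mislabeled G1, so adjusting for default phase can leave staging differences disguised as knockout effects.

1. Keep wells labeled G1, because that label only means two scores were negative.
2. Normalize 40–80 kb DNA bin counts to the G1 references to remove bias, then identify copied bins with a two-state hidden Markov model.
3. Compute the percentage copied, masking X, abnormal chromosomes and blacklisted regions. Accept 10–90%, as the extremes are ambiguous.
4. Model log expression as genotype plus a smooth function of that percentage. This is the decisive step, because it compares cells at equal progress.
5. For RNA-only follow-ups, derive local markers, since imported ones travel badly. Use generalized additive fits against the percentage (false discovery rate 0.01, TPM ≥ 1 in ≥ 20% of cells).
6. Verify that their diffusion map follows replication and that Plk1 climbs in an independent batch, because evidence for this approach covers few lines.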